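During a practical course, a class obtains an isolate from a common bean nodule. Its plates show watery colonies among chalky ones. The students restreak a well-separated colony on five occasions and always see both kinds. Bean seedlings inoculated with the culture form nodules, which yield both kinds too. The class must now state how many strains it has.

**Do these results establish one strain?**

No. Tightly associated bacteria can repeatedly found a shared colony and inhabit the same nodule, so suspect a mixture.

**What should the class do next?**

They should vortex one colony for five minutes at maximum speed in buffered sodium deoxycholate, then dilution-plate and incubate for at least a week. A dilute series with a detergent-free control identifies a concentration both kinds tolerate.

**Which result would settle the count?**

True-breeding descendants with distinct, repeatable fingerprints indicate two strains. Genetically matching descendants that still produce both kinds favour one dimorphic strain.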